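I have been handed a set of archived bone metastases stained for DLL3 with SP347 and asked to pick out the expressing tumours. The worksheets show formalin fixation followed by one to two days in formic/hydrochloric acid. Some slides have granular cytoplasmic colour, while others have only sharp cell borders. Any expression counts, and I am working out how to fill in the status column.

My first impulse is to accept everything brown, reasoning that acid only removes antigen. But this much strong acid can also make negative cells stain at the membrane, whereas real DLL3 is typically granular and cytoplasmic. I will release the cytoplasmic cases and mark the border-only ones "indeterminate, possible decalcification artefact". I cannot call those negative, because real signal may have been lost too. Undecalcified tumour, ideally from the same lesion, should settle them. The evidence is thin, so I will also put known negative cells through our process.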